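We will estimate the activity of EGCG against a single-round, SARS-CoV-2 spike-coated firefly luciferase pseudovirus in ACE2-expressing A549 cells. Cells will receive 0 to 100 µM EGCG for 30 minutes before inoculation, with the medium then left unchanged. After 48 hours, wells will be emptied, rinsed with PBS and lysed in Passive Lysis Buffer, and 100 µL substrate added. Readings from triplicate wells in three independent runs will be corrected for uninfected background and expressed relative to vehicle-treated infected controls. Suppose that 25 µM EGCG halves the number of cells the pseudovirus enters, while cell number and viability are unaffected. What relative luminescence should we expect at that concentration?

I start from the fact that a single-round pseudovirus cannot spread, so luminescence should roughly equal the number of transduced cells multiplied by the light from each. With cell number and viability unchanged, I need to ask whether the light per transduced cell really cancels between treated and vehicle wells.

One difference is that only the treated lysates could contain EGCG, which might inhibit luciferase or absorb light. Uninfected background subtraction would not correct that. But EGCG oxidises in culture medium over hours, and these wells are emptied and rinsed after two days. Even if 2 µL of undegraded 25 µM medium remained, dilution into roughly 120 µL would give about 0.4 µM, and the rinse should cut that at least tenfold. Cell-associated compound adds a little, but I would expect substantial inhibition to need micromolar concentrations in the reaction, so carryover seems unlikely to matter.

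The treated cells might also make less reporter, through effects on expression or, with a lentiviral vector, reverse transcription and integration. Rinsing would not undo that. To turn 50% into 25%, though, this would need to halve the output after entry as well. EGCG enters cells poorly, and most luciferase will be made well after the parent compound has largely decayed, so I think a small contribution is possible but a second twofold effect is unlikely. Adding EGCG a few hours after inoculation would check this if I needed to attribute an observed decrease specifically to entry.

I would therefore expect background-corrected luminescence of about 50% of the vehicle-treated infected control at 25 µM, assuming the usual nonsaturating inoculum and a reading within the instrument's linear range.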